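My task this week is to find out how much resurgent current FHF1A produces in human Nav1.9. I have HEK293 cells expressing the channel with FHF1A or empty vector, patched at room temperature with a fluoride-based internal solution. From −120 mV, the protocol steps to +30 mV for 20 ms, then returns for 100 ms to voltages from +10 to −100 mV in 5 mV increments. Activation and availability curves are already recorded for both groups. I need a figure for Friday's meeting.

A quick maximum over each return step could credit even my empty-vector cells with resurgence. Nav1.9 on its own develops a lasting inward current over tens of milliseconds, whereas the FHF-dependent event peaks near 2 ms. Subtracting the final current would be no cure, since everything that grew after the early peak would be deducted from my answer.

So the timing of the measurement matters most. I'll lay normalized FHF1A sweeps over the vector sweeps and look for the extra hump, which should be strongest around −85 mV. My fixed window will run from the point where vector tails are nearly gone to just before the slow current appears. Beginning at 4 ms sacrifices roughly 20% at −70 mV, so I'll begin earlier if I can. The figure will show 100 times the largest leak-subtracted inward current in that window, divided by the transient peak near −30 mV.

I also want some 1 s steps to confirm that only the slow part persists. It is probably window current, which I can check against activation(V) × availability(V) × (V − Erev), where Erev is the reversal potential. Each group needs its own curves because FHF1A may shift availability. That comparison belongs in a second panel.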